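**Handout: Who gets counted?**

A pass-or-fail rule modelled on familiar examples makes its mistakes among the unfamiliar ones, and can remove them as a group.

Fly geneticists often screen for mutants by looking for a shortened PCR product. Yet a line can lack the protein while giving a normal band, possibly because a small regulatory lesion lies elsewhere. The screen discards it, although antibody staining would reveal it.

Metabolite software needs several related ions to infer a compound's mass. On some instruments, the default intensity filter retains the main ion but removes its faint companions, so a compound that was plainly detected receives no mass. In both cases, missing one expected sign outweighs being real.

**Exercise**

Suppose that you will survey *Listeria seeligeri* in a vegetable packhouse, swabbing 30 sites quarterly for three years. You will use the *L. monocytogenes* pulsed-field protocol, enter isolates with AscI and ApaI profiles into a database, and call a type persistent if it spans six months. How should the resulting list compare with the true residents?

**Solution**

The ApaI profile corresponds to the shortened band or the companion ion. A clone lacking it would be omitted at every visit, so the list could be too short and the packhouse wrongly judged free of residents.

For *L. seeligeri* this is a suspicion. Its basis is that some *L. innocua* clones, including long-term residents, type well with AscI but not with ApaI. Unlike faint ions, their patterns can't be recovered by lowering a software threshold.

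Retain all acceptable AscI patterns and cluster on them. Repeat each ApaI failure once with a fresh plug and an ApaI-cuttable control. If the control and that plug's AscI digest work, include repeated failure in the pulsotype. To test the suspicion, tabulate failures by type and run. A strain property should follow the type across runs.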